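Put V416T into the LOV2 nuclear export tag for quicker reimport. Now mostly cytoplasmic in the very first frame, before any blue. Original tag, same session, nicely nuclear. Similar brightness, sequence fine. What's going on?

Most likely V416T has weakened the dark-state cage, leaving the export signal partly exposed. Residue 416 lines the flavin pocket, and mutations that speed or slow recovery often raise dark activity too, though not in every fusion. Even a small leak can shift the balance towards the cytoplasm. Stray light is less likely, because a faster-recovering mutant should be less sensitive to it, and your original stayed nuclear.

To check, keep a dish dark for 30 minutes, find the cells without blue or white light, and take a red-channel image. If they are now nuclear, it was your setup light. Otherwise, add leptomycin B at about 10 to 20 nM for 30 to 60 minutes. Nuclear accumulation supports leaky CRM1 export. If nothing moves, suspect impaired import or folding, and blot for a clipped product.

I'd go back to V416. Wild-type LOV2 resets in roughly a minute, while reimport usually takes several, so transport is probably your bottleneck. A stronger or additional NLS is the more direct way to speed it up. Try two or three strengths, since too much import will blunt light-driven export.

If you need the fast photocycle, pair V416T with a weaker export signal or try the cage-stabilising G528A/N538E pair, provided it doesn't overlap your export sequence. You could also screen several other fast variants, such as T418S, since any one may leak or stop responding. The speed gain in a fusion can be far smaller than in isolated LOV2. Expect to need more frequent pulses, and compare dark nuclear-to-cytoplasmic ratio, lit ratio and reimport half-time against the original.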